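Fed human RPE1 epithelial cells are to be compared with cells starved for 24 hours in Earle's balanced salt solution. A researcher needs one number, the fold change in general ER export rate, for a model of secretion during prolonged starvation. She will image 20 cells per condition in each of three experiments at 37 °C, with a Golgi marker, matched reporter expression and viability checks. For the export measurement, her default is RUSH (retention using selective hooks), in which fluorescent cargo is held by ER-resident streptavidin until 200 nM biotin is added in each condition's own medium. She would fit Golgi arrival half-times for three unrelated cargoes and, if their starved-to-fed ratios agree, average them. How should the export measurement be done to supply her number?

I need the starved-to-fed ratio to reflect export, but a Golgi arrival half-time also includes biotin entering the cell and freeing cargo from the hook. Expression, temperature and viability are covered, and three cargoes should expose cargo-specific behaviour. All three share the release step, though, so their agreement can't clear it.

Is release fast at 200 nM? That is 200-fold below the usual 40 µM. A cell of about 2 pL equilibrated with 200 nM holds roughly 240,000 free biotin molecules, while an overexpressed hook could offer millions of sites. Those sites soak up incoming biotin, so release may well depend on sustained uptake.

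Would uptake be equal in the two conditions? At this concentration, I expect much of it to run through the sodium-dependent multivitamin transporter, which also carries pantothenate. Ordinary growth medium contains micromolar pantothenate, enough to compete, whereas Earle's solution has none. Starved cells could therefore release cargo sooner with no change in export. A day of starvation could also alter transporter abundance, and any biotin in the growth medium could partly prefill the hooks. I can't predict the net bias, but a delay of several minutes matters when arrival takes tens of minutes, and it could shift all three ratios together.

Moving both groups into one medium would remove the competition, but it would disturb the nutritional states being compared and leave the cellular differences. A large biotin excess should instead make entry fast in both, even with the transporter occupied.

Yet fast entry would not tell me that hooked cargo becomes available for export equally quickly in both groups. I would still be timing release and transport together, with nothing to compare them against. To separate them, I need a measurement that never involves streptavidin.

I can't reason my way to how much this matters. Experimental evidence from starved cells, though limited, indicates that export can look normal by 24 hours with other methods while RUSH still looks slow. It is unresolved whether the release step or the particular cargo is responsible.

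I would have her add a cargo held by self-aggregating mutant FKBP and freed with 50 µM synthetic ligand, together with endogenously tagged ERGIC-53, which needs no release. She can fit Golgi arrival for the first and initial accumulation at new peripheral puncta for the second, remembering that ERGIC-53 recycles and so gives only a proxy. Every assay should stay in the condition's own medium and yield its own rate ratio with a confidence interval. Agreement across these mechanisms would justify a single fold change. If only the RUSH cargoes slow down, she should keep their average out of the general export term and base it on the other two assays.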